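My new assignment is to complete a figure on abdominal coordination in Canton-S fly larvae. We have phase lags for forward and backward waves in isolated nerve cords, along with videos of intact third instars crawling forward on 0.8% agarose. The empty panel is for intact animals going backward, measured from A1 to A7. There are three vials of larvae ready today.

What I need most is consecutive cycles. Spontaneous reversals are rare and usually end after a wave or two, while prodding acts only briefly. So I will tease one filament out of dental floss, knot it around each larva's thorax until it dents the cuticle, and film with it still attached. That lasting constriction evokes runs of 3–10 backward waves, with abdominal phase lags not detectably different from an isolated nervous system's. Support for that match is limited, so I will check it against our cords, after piloting the tension on spare larvae.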